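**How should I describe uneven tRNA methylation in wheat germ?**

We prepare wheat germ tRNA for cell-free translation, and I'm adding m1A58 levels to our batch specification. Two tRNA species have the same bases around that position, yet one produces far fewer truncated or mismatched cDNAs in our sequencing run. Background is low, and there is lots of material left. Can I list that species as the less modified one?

Those reads arise only when m1A trips up the reverse transcriptase. Clean bypass looks like unmodified RNA, and shared neighbours don't ensure equal bypass, so you cannot order the species yet. Calibration on sequence-matched oligos may not carry over to whole tRNAs either.

From that batch, isolate a fragment of each species containing position 58 as its only m1A site. Quantify the nucleosides by LC-MS with an isotope-labelled internal standard, and list (m1A/A) × adenosines per fragment. The evidence behind this caution is slim and comes from rRNA, but dividing signal by measured occupancy will show whether your tRNAs are detected equally.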